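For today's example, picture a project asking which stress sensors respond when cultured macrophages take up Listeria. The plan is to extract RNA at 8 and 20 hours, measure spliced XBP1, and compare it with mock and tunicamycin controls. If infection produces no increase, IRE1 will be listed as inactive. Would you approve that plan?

I would ask for one addition. Remember that a spliced transcript has been both cut and rejoined, and that IRE1 has other jobs besides cutting XBP1. In any cell, then, an unchanged splicing signal is too little evidence to declare the whole protein off.

We know that in epithelial cells infected with Salmonella, IRE1 can become phosphorylated and signal to JNK while splicing stays level. Even there, different labs get different answers. For macrophages and Listeria, treat it as a risk that you must test for yourself.

Keep the RNA assay, but harvest protein too, at 1 hour and at several later times. Blot for phosphorylated and total IRE1, compare their ratio with mock, and judge that result independently of splicing. Should phosphorylation alone increase, use IRE1 knockdown to confirm the band and see whether phospho-JNK depends on it. Should neither increase despite working controls, write "no detectable activation." Approve the plan once those early lysates and blots are in it.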